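When a reagent acts on the reporting system as well as on its target, the readout blends the two effects.

Aluminum fluoride is used to lock an ion pump into one working state, with an attached fluorescent dye reporting the pump's shape. It also strongly quenches that dye, possibly by direct reaction, suggesting a structural difference that need not exist.

Anti-androgen drugs can push a readout the other way. Prostate cancer cultures generate more fluorescence from a viability dye without gaining cells, apparently through greater dye conversion per cell. An inhibitor then resembles a growth stimulant.

**Worked case**

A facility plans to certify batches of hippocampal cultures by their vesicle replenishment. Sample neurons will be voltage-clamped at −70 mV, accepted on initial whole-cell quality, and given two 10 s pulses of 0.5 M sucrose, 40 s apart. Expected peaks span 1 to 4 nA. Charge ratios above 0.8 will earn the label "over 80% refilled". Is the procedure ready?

Again the reagent touches both target and reporter, so either could move the result. The vesicle pool corresponds to pump shape or cell number, and the patch recording to the dye. Deteriorating access reduces the second current, especially when currents are large, so the most strongly connected cultures could fail certification.

The procedure needs revising, because sucrose can raise access resistance between pulses. Roughly twofold is a provisional guide. Insert a 5 mV hyperpolarizing step about 100 ms before each pulse, divide it by the peak capacitive current, and log both resistances. Compensate where stable, and compare batches with a reference having similar currents and resistance changes. On the certificate, replace "refilled" with "relative recovery at 40 s".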